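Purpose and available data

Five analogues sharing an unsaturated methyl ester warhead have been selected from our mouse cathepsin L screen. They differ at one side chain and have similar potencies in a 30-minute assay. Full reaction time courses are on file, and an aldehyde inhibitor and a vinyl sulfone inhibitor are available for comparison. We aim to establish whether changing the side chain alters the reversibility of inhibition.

The primary endpoint will be the change in recoverable activity between 1-hour and 12-hour preincubations. The existing time courses cannot set the wait, because analogues that block turnover equally quickly may differ by hours in forming a permanent adduct.

Each analogue and both comparators will be incubated at 500 nM with 100 nM enzyme, then diluted 100-fold into substrate at about five times Km. Recovery is the final slope divided by that of vehicle-treated enzyme of identical age, which corrects for spontaneous decay. Enzyme and compounds must remain usable overnight.

Only substantial recovery that holds steady will count as reversible over this window. Near-zero values at both times will count as irreversible on that timescale. A decline towards zero will suggest slow inactivation, although incomplete initial binding may contribute. Early recovery without a valid late measurement will remain unclassified.

Two times define the kinetics poorly, so unfinished declines will trigger additional incubations. Since even a reversible aldehyde can recover very little, we will also examine traces for acceleration and test adduct stability by native mass spectrometry after removing free inhibitor.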